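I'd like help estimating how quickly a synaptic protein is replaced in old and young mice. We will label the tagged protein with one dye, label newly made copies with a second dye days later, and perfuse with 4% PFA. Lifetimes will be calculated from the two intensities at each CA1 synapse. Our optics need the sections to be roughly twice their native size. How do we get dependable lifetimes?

Your lifetimes depend on measuring both dyes at separate, undamaged synapses, so settle the expansion first. The customary protease or hot SDS treatment isn't needed with the gel below. Leaving it out is meant to protect the dyes, although neither loss with it nor complete retention without it has been established for this gel.

Give the sections 1 hour in PBS with 0.033 mg/ml acryloyl-X. Make up 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED in PBS, and shake them in it on ice for 30 minutes. Set the gels in chambers for 1 hour at 37°C, trim, and wash in pure water three times for 1 hour each. The tissue roughly doubles without visibly cracking.

Labs don't all get the same outcome, and in another formulation unsoftened brain typically cracks or warps in water. Keep every amount as written, and compare landmarks before and after swelling in a spare section from each age group. If both are whole, evenly doubled and measurable in both colors, process the cohort unsoftened.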